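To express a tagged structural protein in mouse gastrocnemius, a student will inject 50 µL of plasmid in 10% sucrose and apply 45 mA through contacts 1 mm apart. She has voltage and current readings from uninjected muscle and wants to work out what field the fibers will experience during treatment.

The usual approach lets the DNA spread first, wrongly assuming that the bolus stays poorly conducting. Across a gap d, E ≈ V/d, and V = I/G. At fixed current, therefore, E/E_baseline ≈ G_baseline/G_pulse. Fresh sucrose nearly halves conductance G, almost doubling the field. However, roughly 40% of that drop disappears within a minute and all by five, taking the gain with it and reducing expression. Arm the stimulator first, inject and pulse immediately. Evidence on the rate is sparse, so calculate G_pulse = I/V from the treatment pulse itself.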